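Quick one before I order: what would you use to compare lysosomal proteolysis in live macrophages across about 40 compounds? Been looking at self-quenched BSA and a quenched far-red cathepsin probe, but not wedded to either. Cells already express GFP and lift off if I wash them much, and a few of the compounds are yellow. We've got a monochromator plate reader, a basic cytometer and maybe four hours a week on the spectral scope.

I'd order red self-quenched BSA (DQ Red BSA) and screen on the plate reader. It reports bulk lysosomal proteolysis, needs little washing, and at roughly 590 nm excitation and 620 nm emission avoids GFP and most yellow compounds.

1. Seed about 40,000 cells per well overnight in black, clear-bottom 96-well plates, using phenol red-free medium.
2. Pretreat with compounds for an hour in triplicate, then add substrate to 10 µg/mL without washing.
3. Read from the bottom at 37 °C every 10 minutes for four hours and compare linear slopes. Widen the wavelength gap if your bandwidths require it.
4. Include vehicle, 100 nM bafilomycin A1, cell-free substrate and compound-treated cells without substrate. Read GFP before dosing to estimate cell number, since yellow compounds can distort it.
5. Spend your scope hours checking hits for lysosomal puncta and healthy cells.

Reduced uptake also lowers this signal, so retest hits alongside a far-red fluorescent dextran, or load the BSA before dosing. The cytometer suits that follow-up and allows a viability gate.

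The cathepsin probe is better if you care specifically about cysteine cathepsins, or if your compounds fluoresce red. Monochromator readers are often weak in the far red, though. Either way, run one vehicle versus bafilomycin plate first, and switch to the cytometer if the separation is poor.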